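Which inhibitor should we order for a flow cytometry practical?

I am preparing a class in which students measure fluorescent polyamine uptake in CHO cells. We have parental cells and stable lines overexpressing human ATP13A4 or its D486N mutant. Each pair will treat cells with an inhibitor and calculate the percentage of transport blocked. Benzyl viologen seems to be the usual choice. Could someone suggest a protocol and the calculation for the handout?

Use methylglyoxal bis(guanylhydrazone), known as MGBG, at 10 µM with a 30-minute pretreatment. It is a spermidine analog that competes for uptake. Benzyl viologen can suppress native uptake in one line yet have no detectable effect on ATP13A4-driven uptake in an overexpressing line. Your students could see equally bright treated and untreated cells and wrongly conclude that the transporter contributes nothing.

1. Plate parental, wild-type and D486N cells, each with vehicle and MGBG wells. Include wells without probe for background. D486N is catalytically dead, so it shows how much signal arises without the added pump activity.
2. Use medium with heat-inactivated serum to limit polyamine oxidation. Leave out aminoguanidine as a precaution, because it inhibits nitric oxide synthase, which supports endosomal polyamine uptake.
3. Add 10 µM MGBG or vehicle and incubate for 30 minutes.
4. Add 1 µM BODIPY-polyamine and incubate for two hours.
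5. Wash, harvest and measure mean fluorescence by flow cytometry. Check viability and keep to the timing, because overexpressers are sensitized to MGBG. Excess unlabeled spermidine or spermine is a risky replacement, as both can kill these cells.
6. Subtract background, then calculate the fraction blocked as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle). Multiply by 100 for a percentage.

Wild-type fluorescence should fall while the other lines stay about the same. Do not promise complete blockade, and titrate within tolerated doses if you need a larger effect. The handout should also say that MGBG is not specific to ATP13A4 and inhibits the polyamine synthesis enzyme S-adenosylmethionine decarboxylase.

Rehearse before the class, because this advice rests on overexpression in one breast epithelial background, without tests on purified protein. Try MGBG beside benzyl viologen (1 mM for 90 minutes) in your CHO lines. If a drug fails despite a wide gap between wild type and mutant, have students use that gap as their measure of transport.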